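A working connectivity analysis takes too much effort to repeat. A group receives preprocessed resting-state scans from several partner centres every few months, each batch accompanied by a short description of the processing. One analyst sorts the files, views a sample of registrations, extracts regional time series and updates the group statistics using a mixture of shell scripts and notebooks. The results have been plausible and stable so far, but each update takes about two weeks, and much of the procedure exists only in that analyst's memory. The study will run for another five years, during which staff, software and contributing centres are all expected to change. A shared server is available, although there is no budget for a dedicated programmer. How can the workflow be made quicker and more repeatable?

Have the analyst turn the procedure into one scripted pipeline, starting by writing down every step during the next update.

- Require a fixed layout, ideally BIDS derivatives, with confound files, software versions and processing logs.
- Chain the existing scripts with Snakemake so that only new or changed scans are processed.
- Keep code and settings in Git, and freeze software in an Apptainer container.
- Generate a report of registration thumbnails, motion, power spectra and connectivity distributions by centre and batch, since processing can change while its description stays the same.
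- Rerun a small reference dataset after every change, and archive each update's results.

Automate the slowest step first. Retire the old procedure once a colleague can reproduce the last update from the instructions alone.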